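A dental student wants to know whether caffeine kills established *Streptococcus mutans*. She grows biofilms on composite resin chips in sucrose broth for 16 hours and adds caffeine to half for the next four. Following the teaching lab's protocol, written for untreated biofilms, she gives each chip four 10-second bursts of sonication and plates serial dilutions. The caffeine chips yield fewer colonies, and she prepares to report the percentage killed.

**1. Why might fewer colonies not mean fewer living cells?**

Caffeine can make a biofilm harder to break apart within hours, even while slowing growth. The likely cause is GbpC, a stress-induced surface lectin that links cells to glucans already present. A protocol adequate for controls then leaves aggregates, each producing just one colony.

**2. How can she tell whether this affects her experiment?**

She should examine at least three transmitted-light fields from each suspension and divide the area of objects exceeding two cells by the total cell area. A higher value after caffeine means that the counts are not comparable. The size of the counting error is not established, and area underrepresents thick clumps, so she should not use this ratio as a correction factor.

**3. How should she repeat the work?**

She should test 4, 8, 12 and 16 bursts on both kinds of chip, find the minimum that disperses the most resistant kind, and apply it to all. Before calculating killing, she must confirm similarly little aggregation in both groups and no loss of control viability.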